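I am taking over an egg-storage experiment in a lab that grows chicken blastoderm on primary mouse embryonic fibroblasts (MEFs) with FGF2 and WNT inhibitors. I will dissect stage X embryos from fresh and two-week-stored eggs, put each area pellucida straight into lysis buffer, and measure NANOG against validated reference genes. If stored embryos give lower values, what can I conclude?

Weak pluripotency markers make me think about what the cells were grown on, since an ill-suited supporting layer can produce changes that get blamed on the embryo. In our lab's medium, chicken cells mostly differentiate on MEFs and fare much better on STO fibroblasts, though no one knows why.

That effect requires time in culture with the feeder. My samples go from egg to lysis buffer and never enter a well, so the lab's choice of feeder cannot reach them.

A consistent drop would mean that storage is associated with lower relative NANOG expression in the area pellucida itself. I'll run the quantitative PCR as planned, treat each embryo as one replicate, and report the difference between the groups in the ordinary way.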